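How does a measurement know which side of a membrane it is looking at? Often it doesn't. I've been reading about fluorescence correlation spectroscopy, which follows receptors through flickers in a focused spot of light. The spot is much deeper than the membrane, so receptors moving inside the cell can be tallied as surface ones.

Flow cytometry can make the reverse error. Once cells are permeabilized, an antibody finds a secreted factor both within them and stuck to them, and cells that only captured it get listed as sources. In each case, two adjacent pools are reported under one name.

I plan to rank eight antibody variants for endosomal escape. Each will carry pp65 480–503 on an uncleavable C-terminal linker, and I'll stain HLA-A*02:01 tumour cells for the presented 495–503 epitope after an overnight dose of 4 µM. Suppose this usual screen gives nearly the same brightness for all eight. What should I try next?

Before making more variants, I should ask whether my one number also merges two pools. It does. Some complexes come through the cytosol, while others form at the surface, because a fusion ending at the epitope's anchor can load MHC-I without entering. The latter are my captured factor, and they can supply most of the signal. Poor escapers would look competent, and I might discard a real improvement.

The microscopist can fit an extra term and the cytometrist can estimate a surface share. Controls would expose my background too, but removing it takes recloning.

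I'll move the panel to pp65 480–516, keeping the upstream flank and adding 13 native residues. I mustn't economise: one residue blocks surface loading, but tails of one to six give no presentation after uptake, probably because the proteasome removes them poorly. I'll rank at 18 hours and 37 °C only once both a three-hour incubation at 4 °C and an escape-deficient carrier read as background.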